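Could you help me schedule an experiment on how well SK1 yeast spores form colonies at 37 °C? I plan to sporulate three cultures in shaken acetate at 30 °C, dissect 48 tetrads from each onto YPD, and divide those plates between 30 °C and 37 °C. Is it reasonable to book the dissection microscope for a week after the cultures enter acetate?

I paused at seeing liquid culture and high temperature in one plan, because a dependable method can give out near an organism's limit. SK1 shaken in acetate at 37 °C makes very few asci, although it sporulates well on agar at that temperature, and such a shortage would spoil your booking.

That requires the heat to be present during sporulation, however. Your spores form at 30 °C and meet 37 °C only after dissection. SK1 sporulates readily in liquid at 30 °C within a few days, so a week is ample. Use your flasks as planned, and book one session for each culture.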